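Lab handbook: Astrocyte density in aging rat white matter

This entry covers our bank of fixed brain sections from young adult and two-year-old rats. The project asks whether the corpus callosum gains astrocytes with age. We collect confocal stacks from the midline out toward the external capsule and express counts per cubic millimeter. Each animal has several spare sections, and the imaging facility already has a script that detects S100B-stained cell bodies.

1. Define midline and lateral fields by fixed landmarks, and analyze them separately. In mice, S100B can miss a third or more of lateral GFAP-positive cells while labeling almost all of them at the demyelinating midline. That evidence is thin and may not transfer to rats, so we must check our own tissue.

2. Stain spare sections from both ages for GFAP, S100B, SOX10 and DAPI. Discard SOX10-positive cells from the tally, because some oligodendroglia express S100B. This removes false inclusions but cannot restore unstained astrocytes.

3. Calculate coverage for each age and subregion. Count cells with GFAP alone (G), S100B alone (S) and both (B). S100B covers (S+B)/(G+S+B), and GFAP covers (G+B)/(G+S+B). Treat these as ceilings, since some astrocytes may carry neither.

4. Select the marker whose coverage is high and similar at both ages. This is the decision that matters most, and it takes priority over reusing the facility's script. If aging switches S100B on in existing cells, even a flawless script will report extra astrocytes. If neither marker qualifies, try ALDH1L1 and validate it locally. Do not carry a choice of GFAP into healthy cortex, where many astrocytes have too little to detect.

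5. Fit the scoring to the chosen stain. S100B fills the nucleus and soma, whereas GFAP requires segmenting nuclei in three dimensions and examining a shell around each. Accept only signal continuous with a cell body or emerging processes, because fibers also run past unrelated nuclei.

6. Compare automated and blinded manual counts at each age, and use manual counts if automation fails. Agreement tests scoring alone, since both approaches overlook unlabeled cells.

7. Record the outcome as marker-positive astrocyte density. GFAP rises with reactivity, so an apparent gain needs support from an independent marker before we describe it as more astrocytes.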